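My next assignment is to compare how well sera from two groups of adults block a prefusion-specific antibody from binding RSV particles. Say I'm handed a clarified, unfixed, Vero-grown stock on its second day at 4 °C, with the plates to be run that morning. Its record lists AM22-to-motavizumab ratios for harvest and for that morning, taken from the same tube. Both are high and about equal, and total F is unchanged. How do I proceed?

I'll run the blocking assay that morning with the stock as supplied. Refrigerated, unfixed RSV can shed its prefusion reactivity within days while total F looks fine, and that matters whenever a stock's current prefusion share is low or unknown. Here the record covers this very tube through the day of use, and the share has held. Refrigeration has been sufficient for this period.

So I'll dilute the sera, include the usual no-serum wells and blanks, calculate the dilution giving 50% blocking for each donor, and compare the two groups on log titers.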